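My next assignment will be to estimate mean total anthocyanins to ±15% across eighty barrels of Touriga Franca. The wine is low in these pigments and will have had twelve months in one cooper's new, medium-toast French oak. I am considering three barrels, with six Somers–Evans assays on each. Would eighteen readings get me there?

Each reading reflects its barrel plus assay noise, so eighteen readings still represent three barrels. In this wine and oak, Somers–Evans anthocyanins have a between-barrel CV (standard deviation/mean) of roughly 30–50%, about ten times that of total phenols. At 40%, n = (t × CV/15)², with Student's t for 95% confidence, gives about 30 barrels.

Liquid chromatography can give 3–10% in other barrel-aged reds, though I can't assume that here. I'll pilot both assays on six barrels, with two draws each assayed on different days, then size the job from my chosen assay's CV.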